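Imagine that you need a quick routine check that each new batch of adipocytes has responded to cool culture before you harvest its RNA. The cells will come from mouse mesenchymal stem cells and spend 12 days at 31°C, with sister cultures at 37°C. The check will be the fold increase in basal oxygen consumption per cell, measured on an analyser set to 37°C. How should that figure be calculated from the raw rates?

Measure the adapted cells and their sister controls side by side at the same assay temperature, for which 37°C serves well. The calculation follows from the way the signal is built.

A well's resting oxygen consumption is R = nb + N, where n is the number of cells, b is basal mitochondrial respiration per cell, and N is oxygen use by other processes. Rotenone and antimycin block the respiratory chain and leave N. Rearranging gives b = (R − N)/n, and the figure you want is F = b(adapted)/b(control).

Temperature affects both the numerator and the denominator, which is why the groups must share a run. The remaining question is whether the choice of shared temperature changes the answer.

It would if you were comparing FCCP-stimulated maxima. The adapted cells have the higher maximum when both groups are assayed at 31°C, and that difference is hidden at 37°C, so capacity has to be compared at both. But F contains only basal rates. Basal respiration in these cells is about 2.5-fold higher after adaptation at either assay temperature, so the standard setting preserves the very difference your check relies on.

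The ordinary procedure is therefore sufficient.

1. Equilibrate replicate wells of both groups at 37°C in the same assay medium, including cell-free wells for background correction.
2. Record several stable resting readings and average them to obtain R for each well.
3. Add rotenone and antimycin, and record N once the rate settles.
4. Count the cells or stained nuclei to obtain n.
5. Calculate b for every well, average within each group, and divide the adapted mean by the control mean.

Expect F to be in the region of 2.5, and use the spread among your replicate wells to judge whether it clearly exceeds one. Leave the analyser at 37°C, run the single assay, and accept a clear basal increase as the response you set out to check.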